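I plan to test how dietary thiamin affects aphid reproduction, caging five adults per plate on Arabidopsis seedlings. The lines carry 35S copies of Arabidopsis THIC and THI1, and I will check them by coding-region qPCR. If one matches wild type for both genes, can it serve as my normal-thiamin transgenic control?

Best answer: Your check sums things that can change in opposite directions, so a flat result may conceal two large shifts. Electrophysiologists meet this when a neuron fires on both opposing halves of a stimulus cycle and its averaged timing score approaches zero.

Your opposing terms are added and native transcripts. You could end up with a thiamin-rich "control" and miss a real dietary effect.

Double lines with normal totals can contain upwards of tenfold more free thiamin. They apparently lower native expression of both genes, though THI1 has no riboswitch. Test each transgene with its own specific primers, and measure free thiamin and both phosphates separately from the same plates. Accept the control only if transgene RNA is undetectable and the vitamers match wild type.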